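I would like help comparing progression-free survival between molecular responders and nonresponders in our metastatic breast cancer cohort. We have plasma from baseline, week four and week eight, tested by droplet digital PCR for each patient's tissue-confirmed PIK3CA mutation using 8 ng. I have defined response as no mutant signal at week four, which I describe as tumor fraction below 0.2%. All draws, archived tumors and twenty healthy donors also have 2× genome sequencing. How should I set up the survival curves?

Your responder group is defined by the disappearance of a single mutation. That does not establish a tumor fraction below 0.2%, because PCR-negative plasma can retain substantial genome-wide tumor signal. Counting such patients as responders could blur the survival difference, so settle the groups first.

1. Run ichorCNA with low-purity initialization, using only some donors for the normal panel.
2. Find your floor before looking at outcomes. Score the remaining donors and patient draws independently known to have low burden, ideally by a multi-mutation assay. Donors alone can understate it. Avoid adopting the nominal 3% cutoff: some datasets plateau near 5% even at 6×, which would turn good responders into nonresponders. Many others fall below 3% or to zero, even when tumor DNA remains.
3. Check the correlation between assays within quartiles of positive allele fraction. If sequencing estimates flatten as the mutation dwindles, label that range unquantifiable and calculate no fold changes from it.
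4. Review every negative week-four draw well above the floor as a possible miss. Compare its profile with the archived tumor and the baseline and week-eight plasma. Clinical course is informative too, but keep it and the later draw out of group assignment, since they would leak future information.
5. Assess input using exp(−300 × ng × expected allele fraction), the chance of sampling no mutant molecules. A 15% tumor fraction suggests roughly 0.075 for a diploid heterozygous mutation, giving exp(−180) at 8 ng. Too little DNA could not explain that negative.
6. Define responders as PCR-negative with no signal clearly above your floor. Avoid the word "cleared," particularly for tumors with few copy number changes.
7. Draw Kaplan–Meier curves from a week-four landmark, including only patients still progression-free then, and estimate the hazard ratio with a Cox model.

How often true misses occur is uncertain, so report how many patients changed groups and show your original definition as a sensitivity analysis.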